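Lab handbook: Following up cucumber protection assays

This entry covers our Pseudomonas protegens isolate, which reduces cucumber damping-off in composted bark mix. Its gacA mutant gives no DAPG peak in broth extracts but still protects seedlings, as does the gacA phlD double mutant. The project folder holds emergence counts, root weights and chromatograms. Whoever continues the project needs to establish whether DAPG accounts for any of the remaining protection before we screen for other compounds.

Build a gacA phlA mutant before dismissing DAPG. Deleting phlD stops the cell from making phloroglucinol, but PhlABC may still convert phloroglucinol from the mix into DAPG. Losing GacA can leave enough of that activity, even when broth extracts are blank. More pots of the existing strains cannot expose this.

1. Draw the pathway and mark stable intermediates that could enter the cell. Here that means phloroglucinol, so the informative block lies after it.
2. Delete phlA in frame in the gacA background. This preserves expression of neighboring genes and tests the strain whose protection needs explaining.
3. Compare gacA, gacA phlD and gacA phlA together in the usual bark mix. This comparison matters most, and a cleaner substrate might lack the precursor.
4. Grow all three on agar with and without phloroglucinol, starting at 50 µg/mL. Include solvent and phloroglucinol-only plates, and lower the dose if it inhibits by itself. Measure both inhibition and DAPG by HPLC, because a clear zone does not identify a compound.
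5. Read pots and plates together. If only the phlA deletion weakens protection, and feeding restores DAPG and activity in just the other two strains, DAPG is probably being made from external precursor. If both deletions weaken protection, internal synthesis is likely. If neither does, DAPG is probably dispensable in this mix.
6. Complement phlA and compare root colonization, since a stray mutation or poor establishment could also reduce protection.
7. Assay the root zone for phloroglucinol and DAPG, because plates only show what cells can do. In any cross-feeding test, use a donor unable to make DAPG, so that the product must come from the recipient.

Evidence for this route in soil is narrow and indirect, and the precursor's source is unknown, so test it in each system. Meanwhile, record that phlD is dispensable and DAPG's role is unresolved.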